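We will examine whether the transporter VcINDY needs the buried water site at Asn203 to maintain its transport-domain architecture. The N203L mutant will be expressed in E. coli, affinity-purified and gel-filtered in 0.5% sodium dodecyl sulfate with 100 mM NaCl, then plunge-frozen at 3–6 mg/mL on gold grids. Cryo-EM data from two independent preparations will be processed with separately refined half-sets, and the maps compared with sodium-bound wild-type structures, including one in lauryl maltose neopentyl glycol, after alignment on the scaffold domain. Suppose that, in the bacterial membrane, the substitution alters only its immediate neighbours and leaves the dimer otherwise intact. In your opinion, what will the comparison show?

The comparison will most likely fail, because you are unlikely to obtain an interpretable map of the native mutant dimer.

The problem is the detergent. Could it distort the protein enough to be mistaken for an effect of N203L? With a mild detergent, that would be a modest concern, but 0.5% SDS is about 17 mM, roughly ten times its critical micelle concentration in 100 mM NaCl. Although some membrane proteins tolerate this, a transporter that depends on re-entrant hairpins and mobile domain interfaces will probably lose its native packing and dissociate, even if its helices survive.

Expect heterogeneous protein–detergent particles and poorly defined class averages. Any altered structure that emerged could not be attributed to the lost water site, since the wild-type references never experienced SDS. Independent preparations and half-sets would share the same damage.

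Purify the mutant and wild type side by side in lauryl maltose neopentyl glycol with 100 mM NaCl, and confirm a monodisperse dimer. Under your assumption, those maps should superimpose except around residue 203.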